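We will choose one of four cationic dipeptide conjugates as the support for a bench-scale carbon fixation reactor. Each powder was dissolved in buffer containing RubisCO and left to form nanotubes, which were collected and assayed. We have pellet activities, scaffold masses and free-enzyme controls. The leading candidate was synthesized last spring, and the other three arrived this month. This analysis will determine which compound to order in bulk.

Ranking will wait for new preparations. Unassembled peptide can inhibit an enzyme that binds finished tubes harmlessly, so the leader may simply have partly assembled during storage. We will first assay RubisCO alone, with each freshly dissolved peptide, and with its isolated tubes at equal peptide concentration. Each candidate will then assemble without enzyme for three days. We will pellet it (400,000 g, one hour, 4 °C), discard the supernatant, resuspend in fresh buffer, and only then add RubisCO for 16–20 hours at 4 °C. Activity per milligram of repelleted scaffold, confirmed across independent lots, will decide the order.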